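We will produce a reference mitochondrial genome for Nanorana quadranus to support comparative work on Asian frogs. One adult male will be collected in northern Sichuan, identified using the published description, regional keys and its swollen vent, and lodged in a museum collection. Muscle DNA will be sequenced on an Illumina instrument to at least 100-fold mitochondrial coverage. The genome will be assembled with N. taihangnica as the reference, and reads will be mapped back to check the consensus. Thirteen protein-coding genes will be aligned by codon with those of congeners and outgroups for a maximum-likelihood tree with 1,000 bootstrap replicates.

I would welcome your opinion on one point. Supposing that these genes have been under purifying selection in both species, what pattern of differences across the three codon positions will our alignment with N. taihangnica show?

Let's start with what the usual codon comparison relies on. We need intact, homologous reading frames, a code whose redundancy lies mostly at third positions, and sequences close enough that repeated substitutions have not erased the pattern. Frog mitochondrial genes supply the first two, provided we use the vertebrate mitochondrial code and orient ND6 correctly. Almost all third-position transitions are then silent, as are some first-position changes in leucine codons, while second-position changes alter the protein.

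Could saturation spoil this? Mitochondrial DNA evolves quickly, so we may undercount third-position changes. But those sites would still differ far more often than the constrained ones, and between congeners the effect should be modest. It matters more for the distant outgroups in our tree.

We might also wonder whether assembling against N. taihangnica pulls our sequence towards it. To change the pattern, that would have to erase most silent differences. At 100-fold coverage, with reads mapped back to the consensus, our frog's own bases should determine the coding sequence, so this is unlikely.

We should therefore see the most differences at third positions, far fewer at first positions and the fewest at second positions. As a rough estimate, their shares will be 70–80%, 15–25% and around 5%. Most differences will be synonymous transitions, amino acid identity will exceed nucleotide identity, and dN/dS will be well below one. The contrast should be strongest in conserved genes such as COI and weaker in ATP8 and some ND genes.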